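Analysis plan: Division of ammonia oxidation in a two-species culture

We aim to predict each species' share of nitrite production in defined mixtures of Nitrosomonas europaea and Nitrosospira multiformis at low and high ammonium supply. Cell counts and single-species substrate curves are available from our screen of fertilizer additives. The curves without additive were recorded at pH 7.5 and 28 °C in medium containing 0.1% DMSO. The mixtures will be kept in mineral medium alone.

Model inputs will come from new solvent-free curves. At 0.1%, DMSO can depress whole-cell apparent Km and Vmax by about 10% to a third without slowing growth. Because N. multiformis appears more susceptible than N. europaea, the archived controls could understate its share at high ammonium while giving nearly correct predictions at low ammonium. The evidence is limited and inconsistent across laboratories, so we will check both strains.

1. Archived estimates will be marked as solvent-specific and probably low, regardless of fit quality.

2. Four independent washed cultures per species will each be divided among 0%, 0.05%, 0.1% and 0.2% DMSO to assess dose dependence. Full substrate curves will be run concurrently to saturation.

3. Assays will be held at pH 7.5 and 28 °C. Km will be expressed as free ammonia, using the fraction 1/(1 + 10^(pKa − pH)) with pKa 9.15.

4. Each curve will be fitted individually to v = Vmax × S/(Km + S), where S is substrate concentration. Within each culture, we will calculate DMSO-to-solvent-free ratios for Km and Vmax separately, since their quotient can conceal a joint decline.

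5. We will obtain 95% intervals by calculating mean ± t × SD/√n on the log ratios and exponentiating, with t = 3.18 for four cultures. A species' archived controls will be eligible only if both intervals at 0.1% lie within our chosen tolerance of 0.90 to 1.10. A nonsignificant difference will not qualify them.

6. Each species' predicted rate will be its cell count multiplied by its solvent-free rate per cell at the chosen S. Its share will be that rate divided by the sum for both species.

7. We will report solvent-free means with confidence intervals across cultures, and list measured solvent bias separately. Extension to other organisms or to soil will require direct testing.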